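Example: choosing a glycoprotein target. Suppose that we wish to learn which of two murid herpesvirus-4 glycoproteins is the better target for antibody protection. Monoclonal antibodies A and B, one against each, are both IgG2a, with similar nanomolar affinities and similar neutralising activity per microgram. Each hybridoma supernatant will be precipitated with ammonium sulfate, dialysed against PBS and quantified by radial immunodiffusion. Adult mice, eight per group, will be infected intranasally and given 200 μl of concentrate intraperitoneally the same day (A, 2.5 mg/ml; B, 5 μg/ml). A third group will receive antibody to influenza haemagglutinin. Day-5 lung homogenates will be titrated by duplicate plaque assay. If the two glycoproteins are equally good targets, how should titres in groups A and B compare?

The volumes injected are equal, but the doses are not. Each mouse in group A receives 500 μg of antibody, whereas each in group B receives 1 μg, a 500-fold difference.

A modest mismatch might not matter if both doses were saturating. Here, assuming a rough distribution volume of 2 ml, A reaches about 250 μg/ml, or 1,700 nM, while B reaches about 0.5 μg/ml, or 3 nM. Concentrations in the airway lining fluid will be lower still. Antibody A should therefore remain well above its nanomolar dissociation constant, while B will be near or below it where the virus is replicating. Passive protection in mice commonly takes tens to hundreds of micrograms. Since isotype, affinity and neutralising activity per microgram are matched, nothing compensates for B's shortfall.

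Even if the glycoproteins are equally good targets, titres should therefore be clearly lower in group A, provided that the targets are protective at all. Group B will probably lie at or close to the haemagglutinin control. That result would look like evidence for A's glycoprotein, but dose alone would explain it.

To compare the targets, produce more B, purify and concentrate it, and give both antibodies at matched doses, such as 20, 100 and 500 μg, with a matching amount of control antibody. Only a difference at equal doses would help us to choose between them.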